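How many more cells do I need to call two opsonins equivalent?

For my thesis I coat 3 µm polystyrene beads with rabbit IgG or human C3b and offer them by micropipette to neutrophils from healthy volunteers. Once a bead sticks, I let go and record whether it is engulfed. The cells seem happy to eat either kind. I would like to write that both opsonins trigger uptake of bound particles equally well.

More cells won't settle this. Pipette feeding can hide a real gap, since freely mixed neutrophils internalize most bound IgG beads but leave many C3b beads outside.

Tag your beads with an Atto647 oligonucleotide, match opsonin densities, and shake them with cells at 37°C, stopping on ice before uptake plateaus. Treat half with complementary BlackBerry Quencher oligonucleotide, which silences exposed beads. By cytometry, divide quenched by unquenched background-subtracted mean fluorescence for all neutrophils (Q/U) and for free beads (r). Compare the fraction inside, (Q/U − r)/(1 − r), for each volunteer. Avoid percent positive, because one internal bead keeps a cell positive.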